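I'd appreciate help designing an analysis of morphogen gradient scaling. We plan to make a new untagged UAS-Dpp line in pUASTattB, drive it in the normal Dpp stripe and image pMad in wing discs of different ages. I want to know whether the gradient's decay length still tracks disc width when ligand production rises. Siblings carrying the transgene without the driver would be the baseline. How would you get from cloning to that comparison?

A quick analysis would treat the undriven siblings as normal and the line itself as a formality, and with a ligand as potent as Dpp either assumption could fail. Several untagged Wnts in pUASTattB can kill injected flies as larvae or pupae without a driver, and additional embryos, lower DNA doses and cold rearing then achieve nothing. The record for Wg is mixed, with certain labs obtaining working lines, and conventional UAS-dpp stocks do exist. Your construct may give no trouble, but check it as follows.

First, clone into pJFRC81-Insulated-GGA and integrate at ZH-86Fb. Spell out the name so you aren't sent plain pJFRC81. This route produces lines for all seven fly Wnts, though its advantage for Dpp is only my expectation. Build a harmless lacZ control, and any later Dpp variants, the same way.

Second, inject 200 to 300 embryos each with Dpp and lacZ, and follow the numbers through larvae, pupae, adults and founders. If Dpp causes a large excess of larval or pupal deaths and gives no founders, change the design before injecting again. I would try the Drosophila synthetic core promoter or a flip-out stop cassette, without counting on either.

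Third, find out whether each line survives as a homozygote, and balance it if necessary. Assay transgene expression with and without Gal4, since an insulated construct is not necessarily off. Compare pMad in undriven discs with that in lacZ discs, and accept the siblings as a baseline only if they agree.

Fourth, stain and image the genotypes together. Fit each posterior pMad profile, outside the source, to A × exp(−x/λ) + B, where x is distance from the source and B is background. Regress log λ on log compartment width, with a genotype interaction. A slope near one indicates proportional scaling, and the interaction tests whether extra Dpp alters it.

Start with the two insulated constructs, and reserve microscope time once the Dpp line has passed the third step.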